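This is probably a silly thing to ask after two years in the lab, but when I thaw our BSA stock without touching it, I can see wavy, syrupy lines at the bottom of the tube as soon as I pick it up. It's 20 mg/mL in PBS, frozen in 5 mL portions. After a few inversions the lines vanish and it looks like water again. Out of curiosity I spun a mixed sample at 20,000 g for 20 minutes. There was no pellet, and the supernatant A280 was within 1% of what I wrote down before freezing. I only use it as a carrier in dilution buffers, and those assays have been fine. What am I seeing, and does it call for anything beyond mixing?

You're seeing concentration gradients left by freezing, and mixing is all they need. As ice grows it excludes protein and salt, which collect in the remaining liquid. On thawing, that dense solution sinks while the ice floats and melts into nearly pure water. The layers bend light differently, so you see wavy lines, called schlieren, when you move the tube.

Your checks agree with that. No pellet and an unchanged A280 mean you've lost essentially nothing to precipitation, and your assays show it's doing its job as a carrier.

Just thaw each tube completely and invert it gently about ten times before taking any out, since an unmixed tube will be too concentrated at the bottom and too dilute at the top. The same habit is worthwhile for frozen buffers, nucleotides and serum, which also separate this way.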